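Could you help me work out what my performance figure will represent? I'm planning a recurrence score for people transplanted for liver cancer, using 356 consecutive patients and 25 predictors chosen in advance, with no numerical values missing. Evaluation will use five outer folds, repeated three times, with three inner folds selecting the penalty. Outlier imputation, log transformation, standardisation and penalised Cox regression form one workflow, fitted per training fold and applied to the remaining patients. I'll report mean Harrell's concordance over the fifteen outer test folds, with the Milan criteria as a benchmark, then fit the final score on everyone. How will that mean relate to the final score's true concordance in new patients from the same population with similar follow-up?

Nested cross-validation estimates how well a whole modelling procedure performs on patients it has not seen. Each outer model is built from about 285 patients, with its penalty chosen inside that set, and is then tested on the remaining 71 or so. The estimate is fair provided that those test patients contribute nothing to the fitting.

Preprocessing is one place where they could contribute, for example if means and standard deviations were calculated from all 356 before splitting. In your design, however, imputation, transformation and standardisation are fitted within each training fold and only applied to the held-out patients, so that leak does not arise. Your predictors were also chosen in advance.

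The mean should therefore be an approximately unbiased estimate of the final score's concordance in new patients from the same population with similar follow-up. If anything, it will be slightly pessimistic on average, because the final model learns from all 356 patients while each evaluated model used 80% of them.

Your particular figure could still fall on either side of the truth, by roughly a few hundredths, depending mainly on the number of recurrences. The three repeats reduce the luck of the splits, though they do not make the fifteen folds independent samples. You can report the mean as the internally validated concordance of your score, alongside Milan on the same folds, without any further correction for optimism.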